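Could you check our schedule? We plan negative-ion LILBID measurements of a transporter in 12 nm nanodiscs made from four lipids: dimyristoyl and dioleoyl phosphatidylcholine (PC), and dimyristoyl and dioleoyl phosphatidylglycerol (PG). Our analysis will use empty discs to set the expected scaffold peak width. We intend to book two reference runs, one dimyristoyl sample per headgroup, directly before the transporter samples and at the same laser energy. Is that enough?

Drift between sessions is what most reviewers would query, but running everything back to back at one energy answers that.

The grouping matters more. Letting one sample represent a family assumes that the family is defined by the property controlling the result. When things are sorted by their most reactive-looking group, but are probably held through a different part, members of one family can behave quite differently.

Your families are defined by headgroup, while the scaffold mainly contacts tails. That may be why headgroup is a poor guide, although the mechanism hasn't been tested. Your dimyristoyl PG reference will predict far too narrow a peak for dioleoyl PG. You could then read the surplus width as an overlapping transporter species, or as lipid recruited by the transporter.

PG has no characteristic count, and its charge and hydrogen bonding give it no extra hold. With dioleoyl chains it leaves about twenty lipids on the scaffold, just as PC and phosphatidylserine do. With dimyristoyl chains it leaves about half as many, whereas PC barely changes.

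Book four references, one for each lipid, and check each by size exclusion. Convert widths at half maximum to a mass scale, subtract the bare scaffold's width, and divide by that lipid's mass to compare counts. Keep the references at 12 nm, because smaller scaffolds retain fewer lipids and would make your expected widths too narrow again.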